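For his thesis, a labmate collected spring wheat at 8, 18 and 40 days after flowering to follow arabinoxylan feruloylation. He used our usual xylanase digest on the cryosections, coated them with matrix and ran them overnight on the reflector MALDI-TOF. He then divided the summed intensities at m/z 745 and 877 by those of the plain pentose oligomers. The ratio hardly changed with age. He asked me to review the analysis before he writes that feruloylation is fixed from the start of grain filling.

A flat curve is what an isotope overlap could make out of a rising one. At day 8, wheat arabinoxylan carries many acetyl groups, and its feruloylated signal may be under a hundredth of the nonferuloylated signal. Sodium adducts appear at 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls. Five pentoses with an acetyl therefore give 743, while four with a feruloyl give 745. Another pentose gives the pair at 875 and 877. Each acetylated ion has an M+2 isotope of around 10%, which merges with the target unless resolving power approaches 70,000. His early numerator is probably mostly isotope.

He needs fresh sections digested with acetylxylan esterase alongside the GH11 endoxylanase. Family CE6 is a reasonable choice, provided his batch leaves a feruloylated standard intact. A base wash is no substitute, as it also releases ferulate.

After desalting both enzymes into water, he should spray a fine layer at 0.3 µL/mm², beginning with about 5 U/mL xylanase, and hold the slides at 40 °C in saturated humidity for three hours. He should increase the esterase on day 8 material until no 42 Da ladders remain. I would use that mixture on days 18 and 40 too, since removing acetyls adds plain oligomers to his denominator. Adjacent sections given only xylanase will show which ages were affected. Lichenase is unnecessary unless he wants β-glucan.

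Next comes a uniform internal standard, such as xyloglucan heptasaccharide, because immature tissue can yield nearly ten times the signal per amount. DHB with equimolar dimethylaniline then provides an even coating.

I would accept a map once 743 and 875 have disappeared with 745 and 877 still present. Any surviving acetylated peak calls for subtracting its calculated M+2 share, and a slight remainder proves little. He can then recompute his ratios, presenting them as relative indices because ionization differs between the two classes.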